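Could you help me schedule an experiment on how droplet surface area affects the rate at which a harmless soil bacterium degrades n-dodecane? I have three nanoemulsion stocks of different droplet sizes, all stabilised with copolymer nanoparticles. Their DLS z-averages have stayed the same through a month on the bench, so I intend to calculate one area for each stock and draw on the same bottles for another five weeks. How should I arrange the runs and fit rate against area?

Establish the areas first, because your fit depends on them. Dodecane droplets can ripen into a broader or bimodal distribution behind a steady z-average, so you could credit a stock with surface it has lost. This is documented for only a few similar emulsions, so test your own.

1. Measure fresh preparations, and each stock weekly, by analytical centrifugation, which separates the sizes that DLS lumps together. Begin with 1% v/v, 2 mm cells and steps from 500 to 4000 rpm.

2. Obtain diameters as d = √[18ηv/(Δρa)], using aqueous viscosity η, creaming speed v, density difference Δρ and centrifugal acceleration a.

3. Compare the volume-weighted distributions, watching width most closely. If broadening, growth or a second population exceeds replicate scatter, switch to fresh emulsions for each run.

4. Calculate area per oil volume as 6Σ(fᵢ/dᵢ), where fᵢ is the fraction of oil volume at diameter dᵢ. Treat these areas as approximate, since using the oil's density ignores the shell.

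5. Include all three sizes in every session, and fit rate against that week's area, with session as a block.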